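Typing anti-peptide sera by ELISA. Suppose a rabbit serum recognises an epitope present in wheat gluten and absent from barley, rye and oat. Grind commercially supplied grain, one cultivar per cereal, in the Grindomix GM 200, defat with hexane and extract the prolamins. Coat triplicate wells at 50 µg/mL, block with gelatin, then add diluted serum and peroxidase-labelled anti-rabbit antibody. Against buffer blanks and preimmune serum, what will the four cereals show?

The wheat wells should develop strong colour, while barley, rye and oat should stay close to the buffer blanks and preimmune serum. Coating at 50 µg/mL supplies more than enough prolamin to cover the plastic, so all four cereals will present plenty of protein, but only wheat will present the epitope.

Stray wheat in one of the other grains could undo this, because a perfectly specific serum would bind it and appear to cross-react. To resemble a true positive, however, wheat would have to make up an appreciable share of the coat. A well holds roughly a few hundred nanograms of protein, and any contaminant must compete with the bulk prolamin for that space. One wheat kernel in a thousand would contribute roughly a thousandth of the coat, or several times that in oat, which is poor in prolamin. That might lift the background with concentrated serum, but would give little colour at a dilution that keeps wheat on scale. These samples also begin as grain of a single cultivar, in which foreign kernels are visible, and never pass through a commercial flour mill. Ordinary cleaning of the grinder leaves only traces.

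The straightforward reading therefore holds. Wheat will be clearly positive in all three wells, barley, rye and oat will be at or near background, and the serum will type as wheat-specific among the cultivars tested.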